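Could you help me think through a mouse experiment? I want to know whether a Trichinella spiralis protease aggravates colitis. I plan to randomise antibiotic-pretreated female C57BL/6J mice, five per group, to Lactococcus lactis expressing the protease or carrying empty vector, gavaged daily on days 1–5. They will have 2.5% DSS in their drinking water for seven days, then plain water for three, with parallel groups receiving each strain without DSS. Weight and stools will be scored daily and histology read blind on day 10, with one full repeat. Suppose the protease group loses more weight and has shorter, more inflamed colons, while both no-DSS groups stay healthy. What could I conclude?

My first thought is that the empty vector is the right comparator, since both groups share the antibiotics, gavage and bacterial load. The no-DSS groups then tell me whether the protease causes overt disease by itself.

I do wonder about DSS exposure, because the mice dose themselves by drinking. If the protease made them thirstier, they could develop worse colitis simply by swallowing more. However, that would take a substantial, sustained increase in drinking, and small differences in intake at a fixed concentration generally have little bearing on severity. I see no particular reason for a gut-delivered protease to cause such thirst, especially if it leaves mice healthy without DSS. Mice with worsening colitis also tend to drink less, which would narrow the gap. Weighing the bottles would document this cheaply, but I consider it an unlikely explanation.

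I also wonder about cage effects, since microbiota recover unevenly after antibiotics and five mice may share one cage. That could sway a single run, but it is unlikely to produce the same pattern in a freshly randomised repeat.

So, if the result holds in both runs, I would conclude that the protease, delivered by L. lactis, aggravates acute DSS colitis in antibiotic-pretreated female C57BL/6J mice, without causing evident colitis alone at this dose and duration. Day 10 histology could reflect greater injury, slower recovery or both. Attributing the effect to proteolytic activity would need a catalytically inactive mutant, and its role during natural infection remains a separate question.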